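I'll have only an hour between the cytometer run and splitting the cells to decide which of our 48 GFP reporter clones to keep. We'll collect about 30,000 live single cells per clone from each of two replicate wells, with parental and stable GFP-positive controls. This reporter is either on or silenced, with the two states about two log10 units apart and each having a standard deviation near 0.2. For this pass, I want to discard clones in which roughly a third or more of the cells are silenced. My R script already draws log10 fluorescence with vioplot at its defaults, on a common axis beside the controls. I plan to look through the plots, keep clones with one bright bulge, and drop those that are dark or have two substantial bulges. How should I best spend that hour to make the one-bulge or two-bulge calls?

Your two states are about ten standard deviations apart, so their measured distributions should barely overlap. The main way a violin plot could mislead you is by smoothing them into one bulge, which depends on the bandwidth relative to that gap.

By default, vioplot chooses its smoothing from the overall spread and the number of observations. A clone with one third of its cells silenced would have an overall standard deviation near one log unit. The bandwidth actually used depends on the implementation, so it is safer to ask how much smoothing the split could survive. If your states were only two or three standard deviations apart, moderate smoothing could erase the shallow dip between them, even with 30,000 cells. Yours are ten apart, and merging them would take a kernel approaching the spread of the entire mixed clone. Even a bandwidth of half a log unit would broaden each peak only to about 0.54, leaving two clear bulges.

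The silenced group will also be large enough to see. Because the states have similar spreads, a clone that is one third silenced should have a dark bulge about half as wide as its bright one. A fully silenced clone will sit beside the parental control on your common axis.

Run the existing script, check that the controls fall where expected, and view both replicates together. At half a minute per clone, that takes about 25 minutes. Keep those with one bright bulge, drop the dark or substantially split ones, and go split your cells.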